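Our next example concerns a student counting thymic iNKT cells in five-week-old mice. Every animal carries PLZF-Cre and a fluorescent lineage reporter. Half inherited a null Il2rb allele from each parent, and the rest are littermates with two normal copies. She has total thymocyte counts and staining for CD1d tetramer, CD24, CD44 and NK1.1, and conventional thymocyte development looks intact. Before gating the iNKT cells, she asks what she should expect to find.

A hasty prediction of normal counts, prompted by the words "PLZF-Cre", would miss a severe defect. That driver can spare iNKT cells when it has to excise a floxed gene, because deletion is late and incomplete and old protein lingers. These mice, however, inherited two null alleles. They never had functional CD122, and Cre merely switches on a colour. She should therefore expect far fewer iNKT cells, especially at stage 3, and proceed as usual: multiply each population's frequency among live thymocytes by the total count, then compare littermates.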